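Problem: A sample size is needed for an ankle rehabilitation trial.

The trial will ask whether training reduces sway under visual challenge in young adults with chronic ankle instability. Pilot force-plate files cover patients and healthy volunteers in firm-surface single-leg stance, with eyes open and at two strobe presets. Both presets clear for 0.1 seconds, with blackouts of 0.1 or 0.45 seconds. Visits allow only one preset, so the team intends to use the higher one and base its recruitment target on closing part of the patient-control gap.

Settle the preset before calculating recruitment, because the higher one may leave little gap to close. Blackout divided by cycle length gives 50% and 82% occlusion, while the reciprocal of cycle length gives 5 Hz and 1.8 Hz. Greater darkness therefore comes with slower flicker and is not necessarily more challenging. Healthy sway tends to be similar at both, and patients may stand out more at the faster one.

Convert the pilot velocities to 100 × (preset − eyes open) / eyes open. Keep the presets as separate categories, estimate the group gap and its confidence interval at each, and test the interaction two-sided. Favor 5 Hz provisionally. Its advantage is uncertain, so confirm it with counterbalanced testing if the pilot used a fixed order.

For 80% power at a two-sided 5% level, allow about 16 / d² participants per arm, where d is the targeted treatment difference divided by the outcome's standard deviation. Use a cautious estimate. A preset that halves d quadruples the required recruitment.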